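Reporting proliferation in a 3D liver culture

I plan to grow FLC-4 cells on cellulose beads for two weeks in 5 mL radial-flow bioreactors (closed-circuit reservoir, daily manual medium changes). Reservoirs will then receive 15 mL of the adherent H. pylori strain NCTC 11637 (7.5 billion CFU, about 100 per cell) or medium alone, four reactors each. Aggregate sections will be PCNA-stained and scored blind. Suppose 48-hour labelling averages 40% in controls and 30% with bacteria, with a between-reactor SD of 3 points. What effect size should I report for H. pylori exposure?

The obvious reading is that exposure lowers PCNA labelling by 10 percentage points, a quarter of the control value.

That would be harder to interpret if perfusion and medium changes removed the bacteria before they could act. However, a closed circuit keeps returning unattached bacteria to the cells, and an adherent strain at about 100 per cell has hours to attach before a daily change. Those changes mainly remove suspended organisms and leave attached ones behind. Losing bacteria would also tend to shrink the difference, so washout cannot explain the drop you see.

Taking the reactor as the unit, the standard error of the difference is 3 × √(1/4 + 1/4), or about 2.1 points. With six degrees of freedom, the 95% margin is about 5.2 points.

The straightforward reading holds. Report that H. pylori exposure reduced the 48-hour PCNA labelling index from 40% to 30%, a fall of 10 percentage points (95% CI about 5–15; four reactors per group), or a 25% relative reduction.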